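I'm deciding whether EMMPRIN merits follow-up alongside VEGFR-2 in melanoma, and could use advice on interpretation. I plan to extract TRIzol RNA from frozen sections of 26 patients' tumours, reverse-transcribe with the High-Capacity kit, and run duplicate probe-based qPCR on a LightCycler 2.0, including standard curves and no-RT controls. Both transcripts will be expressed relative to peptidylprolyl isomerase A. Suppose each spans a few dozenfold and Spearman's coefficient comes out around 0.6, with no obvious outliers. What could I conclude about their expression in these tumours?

With 26 tumours, a coefficient of 0.6 gives a p value near 0.001 and a rough 95% interval of 0.3 to 0.8. A few dozenfold spans about five PCR cycles, far above typical duplicate error of roughly 0.2 to 0.3 cycles.

The main thing I would weigh is the shared denominator, because variation in PPIA can correlate two otherwise unrelated ratios. Your range suggests a standard deviation of roughly 1.3 cycles per ratio. To generate the whole correlation, PPIA would need to vary independently by about one cycle in standard deviation, or around fifteenfold across the tumours, beyond differences in input. A more plausible half cycle would generate only about 0.15. Its Cq values at equal RNA input will show where you stand.

Melanin can also accompany TRIzol RNA and inhibit the enzymes. Shared inhibition largely cancels on normalisation, however, and it would take severalfold assay-specific differences to explain your result. Diluting a few dark samples would check that cheaply.

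You could conclude that EMMPRIN and VEGFR-2 transcripts are moderately positively associated in these tumours, which reasonably justifies follow-up. Bulk sections won't establish that one regulates the other or that the same cells express both, so tissue staining and EMMPRIN knockdown would be sensible next steps.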